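Remove a short stretch from the yeast prion protein Sup35, and its aggregates grow slightly larger. Now add a tagged fragment to follow them, and that difference vanishes. The fragment may recruit proteins that help split aggregates, though this is unproven. You would report that the deletion did nothing.

Microbiologists have a related difficulty. They load bacteria with radioactive metal, add plenty of ordinary metal, and watch the radioactivity leave. Add too much and it can leave more slowly, perhaps because the cells are inhibited or the internal tracer is diluted. In each case, something introduced for the measurement has changed the answer.

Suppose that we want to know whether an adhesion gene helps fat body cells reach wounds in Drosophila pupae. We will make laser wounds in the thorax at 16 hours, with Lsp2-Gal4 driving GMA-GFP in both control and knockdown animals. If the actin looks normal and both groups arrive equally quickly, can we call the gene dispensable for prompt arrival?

Notice that both groups carry a molecule that grips the apparatus we are testing. When that happens, even the control is a treated sample. Our reporter stands where the fragment and the added metal stood, and arrival time is our aggregate size or export rate. If the reporter already limits travel, arrival will be late, and a real contribution from the gene could be concealed. That concealment is only a suspicion, but it leaves our conclusion open.

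What we know concerns migration speed in these cells. GMA-GFP changes it, apparently downwards, without the abnormal bundles and stable meshwork that accompany slowing by Utrophin-GFP. So normal pictures cannot reassure you, and neither can its earlier use in fat body. LifeAct-GFP does not significantly change speed. Repeat the experiment with LifeAct-GFP, and, because wounding is a new use, time nuclear mCherry arrivals in both groups with and without it. Start with about 20 pupae per genotype, matching wound position and frame interval.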